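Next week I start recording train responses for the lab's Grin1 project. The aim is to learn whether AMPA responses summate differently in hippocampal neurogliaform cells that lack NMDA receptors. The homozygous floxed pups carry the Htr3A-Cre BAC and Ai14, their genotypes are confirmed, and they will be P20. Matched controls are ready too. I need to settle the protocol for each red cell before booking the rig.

I should measure every cell's NMDA/AMPA ratio and group by that. With this driver, only about a quarter of red cells lose all synaptic NMDA current and half stay above 1, even at three weeks, so pooling could halve my effect.

With GABA receptors blocked and the stimulus fixed, I will divide the isolated NMDA peak at +50 mV by the AMPA peak at −70 mV. Cells below the control minimum count as affected, and the rest become within-slice controls. These fractions are provisional, so I will book double the recordings and adjust after a pilot.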